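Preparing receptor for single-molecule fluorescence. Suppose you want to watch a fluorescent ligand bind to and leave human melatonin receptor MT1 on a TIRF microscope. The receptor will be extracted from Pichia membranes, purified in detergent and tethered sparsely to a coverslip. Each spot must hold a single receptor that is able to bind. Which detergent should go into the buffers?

Add just 0.1% CHAPS to Fos-choline-14 throughout the preparation. Extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then run affinity and size-exclusion columns in 0.1% of each. Include cholesteryl hemisuccinate at about a tenth of the detergent weight in every buffer. This gives MT1 monomers that bind ligand. Fos-choline-14 alone gives monomers that do not bind, possibly through loss of essential lipids. Resist adding more of the gentler detergent, since a CHAPS-rich mixture gives oligomers or aggregates. Collect the monomer fraction, measure its binding, and tether that material to the coverslip.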